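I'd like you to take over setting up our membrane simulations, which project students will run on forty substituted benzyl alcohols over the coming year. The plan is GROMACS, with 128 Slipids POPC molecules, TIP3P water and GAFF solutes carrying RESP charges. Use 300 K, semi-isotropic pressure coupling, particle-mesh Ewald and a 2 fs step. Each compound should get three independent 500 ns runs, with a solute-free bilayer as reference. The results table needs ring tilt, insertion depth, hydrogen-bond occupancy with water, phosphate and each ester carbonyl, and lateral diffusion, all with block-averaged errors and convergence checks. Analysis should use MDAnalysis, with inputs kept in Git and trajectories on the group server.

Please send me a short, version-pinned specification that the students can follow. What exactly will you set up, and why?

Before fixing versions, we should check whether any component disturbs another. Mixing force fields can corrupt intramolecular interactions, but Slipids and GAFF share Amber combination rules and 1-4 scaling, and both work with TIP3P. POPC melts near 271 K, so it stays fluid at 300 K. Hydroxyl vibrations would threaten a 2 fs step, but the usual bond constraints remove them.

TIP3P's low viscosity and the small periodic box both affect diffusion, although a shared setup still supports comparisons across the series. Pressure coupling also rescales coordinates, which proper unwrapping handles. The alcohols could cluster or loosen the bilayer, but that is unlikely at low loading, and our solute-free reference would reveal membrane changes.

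Could the lipid version itself change which carbonyl an alcohol reaches? Backbone torsions set the ester positions, so it could, but only experiments with the releases tell us how, and the evidence so far is thin. In POPC, Slipids 2020 improves the headgroup while worsening upper sn-1 order and bringing the esters to the same depth. Solute effects are not established, but our separate carbonyl occupancies could converge on biased values. We will therefore use the original Slipids POPC parameters.

First, commit those files with checksums and pin GROMACS 2024.3, AmberTools 23 with GAFF 1.81, and MDAnalysis 2.7.0. Next, run the 128-lipid reference with 50 waters per lipid, your stated settings, 1.4 nm cutoffs and dispersion correction. Then validate its ester region. Compare each C2 and C3 hydrogen's order parameter with NMR values, treating a gap above 0.02 between hydrogens on one sn-1 carbon as a warning, and confirm that the sn-1 ester lies deeper than sn-2 beyond the block error. Once it passes, tag the repository and let students start their three 500 ns runs per compound.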